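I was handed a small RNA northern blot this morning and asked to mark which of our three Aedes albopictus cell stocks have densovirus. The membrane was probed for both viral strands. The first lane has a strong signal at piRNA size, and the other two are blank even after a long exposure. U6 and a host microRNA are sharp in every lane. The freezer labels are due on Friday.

I can't label the blank lanes clean. Like sequencing, this blot sees only small RNAs, and one infected stock may make essentially none while another makes plenty. The loading controls vouch only for the blot, and longer exposure cannot show what was never produced. I'll test all three stocks by RT-PCR on random-primed cDNA, using two viral amplicons, a host gene, and positive, water and no-reverse-transcriptase controls. Meanwhile, both blank stocks are "undetermined." A confirmed positive means infected regardless of the blot, and only a controlled negative gets "virus not detected."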